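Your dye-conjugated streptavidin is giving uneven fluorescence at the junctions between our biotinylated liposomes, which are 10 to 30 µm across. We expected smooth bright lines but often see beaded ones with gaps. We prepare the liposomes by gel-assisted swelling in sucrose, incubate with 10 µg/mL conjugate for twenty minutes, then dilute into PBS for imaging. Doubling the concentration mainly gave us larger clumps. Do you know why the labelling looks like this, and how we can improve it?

My best bet is osmotic mismatch. If your sucrose is well below PBS (about 290 mOsm), water leaves the liposomes and collects between them. The pockets stretch the streptavidin bridges and push them aside intact, even when tightly packed, leaving dark gaps between bright beads. Add a lipid dye and inspect the gaps just after dilution:

- Membranes bulging apart indicate water pockets. Match the sucrose to your PBS within about 10 mOsm, and dilute gradually.
- Flat membranes suggest streptavidin clustering. Try 1 to 2 mol% biotinylated lipid with a PEG spacer in DOPC.
- Uneven lipid, even on isolated liposomes, suggests gel residue or phase separation. Swell on PVA rather than agarose, use fluid lipids and harvest gently.

Return to 10 µg/mL, since more only increased crosslinking, and spin the stock at 10,000 g for five minutes to remove aggregates. For existing liposomes, try dilution into matched glucose: smooth junctions would implicate the PBS step.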